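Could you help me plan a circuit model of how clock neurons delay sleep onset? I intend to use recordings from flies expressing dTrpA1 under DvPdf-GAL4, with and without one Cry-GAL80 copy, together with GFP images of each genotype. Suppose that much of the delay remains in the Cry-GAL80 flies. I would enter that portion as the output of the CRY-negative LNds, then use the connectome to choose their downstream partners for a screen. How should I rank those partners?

First, put the PDF-positive s-LNvs back among your possible source cells. Though considered CRY-positive, they retain DvPdf-GAL4 activity with one Cry-GAL80 copy, which does switch off the fifth s-LNv and the CRY-positive LNd. Their contribution to your delay is unproven, but omitting them could send you screening the wrong partners.

Compare your exact genotype with the unrepressed driver, using PDF co-staining and matched, unsaturated images. Then try adding Pdf-GAL80, verify that those s-LNvs lose GFP, and remeasure the delay. Rank partners of the cells still labeled only if the delay survives that step.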